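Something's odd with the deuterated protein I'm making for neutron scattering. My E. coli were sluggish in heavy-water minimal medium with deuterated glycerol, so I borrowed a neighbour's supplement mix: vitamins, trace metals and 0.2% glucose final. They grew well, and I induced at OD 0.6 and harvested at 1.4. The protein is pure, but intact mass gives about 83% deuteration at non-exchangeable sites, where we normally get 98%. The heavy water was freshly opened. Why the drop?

It's almost certainly the glucose in the supplement, assuming it was ordinary glucose. E. coli uses it before glycerol, and 2 g/L could support most or all of your growth to OD 1.4. Protiated glucose in heavy water typically gives deuteration in the low to mid 80s, because some of its carbon-bound hydrogen ends up in amino acids. That can't be exchanged out afterwards.

Remake the vitamins and trace metals in heavy water without glucose, and use about 5 g/L glycerol-d8 as the sole carbon source. To help the sluggish growth, adapt the cells through glycerol minimal medium in roughly 0, 50, 80 and 100% heavy water, transferring in exponential phase and starting each near OD 0.1. Doubling times of several hours are normal, so allow longer for induction too. Check intact mass from a small culture before scaling up. If growth stays impractical, use deuterated glucose at 2 to 4 g/L.

Keep this batch, as it may suit small-angle contrast experiments. Its match point will probably be slightly above 100% heavy water, so recalculate the contrast using the measured 83%.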